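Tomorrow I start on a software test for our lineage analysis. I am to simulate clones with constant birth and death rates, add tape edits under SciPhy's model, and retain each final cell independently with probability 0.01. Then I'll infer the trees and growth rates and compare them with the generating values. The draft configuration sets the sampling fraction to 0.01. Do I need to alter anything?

I remember that fixing this fraction at its counted value depresses constant-rate growth estimates for real HEK293T recordings. Uneven sampling or changing growth might be behind that, but neither can occur here. My simulator keeps rates constant and gives every cell the same chance of selection, so the model and the value 0.01 are correct by construction.

Freeing the fraction would just discard information that I have. I'll leave it at 0.01, set the origin to the simulated duration, run the inference, and compare the recovered birth-minus-death rate with the true one.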